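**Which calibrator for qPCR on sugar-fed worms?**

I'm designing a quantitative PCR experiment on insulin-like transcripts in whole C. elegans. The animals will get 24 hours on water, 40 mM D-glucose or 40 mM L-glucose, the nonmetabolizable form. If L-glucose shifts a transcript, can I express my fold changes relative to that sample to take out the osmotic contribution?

**Best answer:** Grow a 40 mM sorbitol group alongside the others before choosing. In worm BAG sensory neurons, a day at that dose of either glucose lowers a reporter for the insulin-like gene ins-1, but sorbitol doesn't. That isn't established for whole-worm RNA, but if it carries over, your calibrator would hide real regulation.

Compare each glucose's normalized cycle values with water and sorbitol, using confidence intervals. Similar shifts with all three solutes suggest osmolarity, which you should confirm with an unrelated solute. Where L-glucose differs from both references, calibrate to sorbitol.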